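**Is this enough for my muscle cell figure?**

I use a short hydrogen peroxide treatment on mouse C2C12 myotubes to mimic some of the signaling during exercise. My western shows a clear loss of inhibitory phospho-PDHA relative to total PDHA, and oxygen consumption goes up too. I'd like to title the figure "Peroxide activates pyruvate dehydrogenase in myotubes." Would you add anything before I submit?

**Best answer:** Hold that title, because the enzyme is more likely inhibited. In human cells, peroxide can reversibly oxidize three cysteines in the DLAT subunit, and this outweighs the loss of PDHA phosphate. Your cells may also be consuming more oxygen by burning glutamine, so both readouts could mislead you together.

The panel you really need is pyruvate dehydrogenase activity per unit protein in isolated mitochondria. Include phosphatase inhibitors, and look out for DTT or mercaptoethanol in kit buffers, which could wipe out the effect. Keep density and harvest times identical, as cells destroy peroxide quickly.

Back that up with a five to ten minute carbon-13 glucose pulse, taking labeled citrate over labeled pyruvate. Then rerun respiration with and without a glutaminase inhibitor. I would expect peroxide to lower it once glutaminase is blocked.

Reports from different groups are mixed, and mouse muscle may behave differently, so let your assay choose the title. If you submit without it, report reduced phosphorylation and state that activity was unmeasured and could have decreased through DLAT oxidation.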